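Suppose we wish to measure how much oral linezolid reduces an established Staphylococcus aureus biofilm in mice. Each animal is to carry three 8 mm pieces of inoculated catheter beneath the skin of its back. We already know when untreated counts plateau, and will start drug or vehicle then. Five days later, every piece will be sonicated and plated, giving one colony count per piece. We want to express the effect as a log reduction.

A sonicated piece yields one count that pools bacteria the drug reached with bacteria it missed. Under the skin, a tube has no flow and is plugged by tissue and immune cells, so its interior may be largely missed.

Let N be the control count, f the sheltered fraction, and s the surviving fraction among exposed cells. Assuming complete shelter for simplicity, the treated count is N[f + (1 − f)s]. Therefore:

Log reduction = −log10[f + (1 − f)s].

Even when s is zero, this cannot exceed −log10(f). If half the cells are sheltered, a perfect drug scores only 0.3 log. Adding mice cannot lift that ceiling, so we must shrink f.

It follows that we should divide each tube lengthwise before inoculation, exposing every channel, and implant it with the opened lumen downward against the tissue. Controls are placed identically. As f approaches zero, the measurement approaches −log10(s), the activity against exposed biofilm. Estimate it by averaging log10 CFU within mice and taking the control mean minus the treated mean.

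The real value of f is poorly known and may be small for some drugs. Testing intact and divided pieces together shows whether it matters for linezolid.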